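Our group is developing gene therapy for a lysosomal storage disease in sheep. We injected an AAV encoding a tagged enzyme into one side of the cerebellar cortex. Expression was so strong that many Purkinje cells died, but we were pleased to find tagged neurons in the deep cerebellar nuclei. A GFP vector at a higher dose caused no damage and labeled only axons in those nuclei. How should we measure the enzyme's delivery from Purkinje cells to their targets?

First establish that enzyme is what was delivered. Lysosomal enzymes can pass between cells, but with Purkinje terminals dying, a strong rival explanation is that spilled vector transduced the nuclear neurons. Your count could then promise coverage that disappears at a safe dose. The GFP sheep cannot tip the balance, however much vector they received, because their terminals never broke down.

Lower the enzyme vector dose until Purkinje survival, calculated as 100 × treated-side count / untreated-side count, is near 100% and calbindin-stained terminals look intact. Count tagged target neurons at both doses.

To interpret the original result, compare GFP alone with GFP plus the damaging dose. Keep the capsid, promoter, time to necropsy and summed particle number alike. If GFP reaches nuclear neurons only where the projection degenerates, do not count that dose's labeling as enzyme delivery.

Support for vector spillage is indirect and comes from mice, so check your sheep for transgene RNA in sections and vector DNA in isolated target neurons. Cells holding enzyme but neither nucleic acid are your best evidence of delivery.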